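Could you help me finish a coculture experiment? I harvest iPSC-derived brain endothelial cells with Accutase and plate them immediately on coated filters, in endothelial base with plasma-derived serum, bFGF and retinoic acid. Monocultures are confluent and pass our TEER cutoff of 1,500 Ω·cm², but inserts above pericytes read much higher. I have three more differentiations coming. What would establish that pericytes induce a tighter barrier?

Most people would first add replicates and stain the junctions. Neither would expose the likely weakness, which is that your seeding medium lacks ROCK inhibitor. Fresh cells plated this way can lose half their TEER while staining normally and passing your cutoff. Pericytes can return what was lost, which looks like induction.

Use each coming differentiation as follows.

1. Seed half of the pooled harvest with 10 µM Y-27632 and half without.
2. Change both chambers to plain endothelial medium 24 hours later.
3. Then assign duplicate filters from each half to wells with or without pericytes, at roughly one per five endothelial cells. Keep all wells in endothelial medium.
4. Follow (resistance − blank) × area daily for a week, comparing peaks and persistence within each differentiation.

Claim enhancement if pericytes exceed a high, stable, inhibitor-treated monoculture. If they help only untreated cells and bring them to about that level, report rescue of plating stress. Pericyte effects remain unsettled across lines, and three differentiations could miss a small one.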